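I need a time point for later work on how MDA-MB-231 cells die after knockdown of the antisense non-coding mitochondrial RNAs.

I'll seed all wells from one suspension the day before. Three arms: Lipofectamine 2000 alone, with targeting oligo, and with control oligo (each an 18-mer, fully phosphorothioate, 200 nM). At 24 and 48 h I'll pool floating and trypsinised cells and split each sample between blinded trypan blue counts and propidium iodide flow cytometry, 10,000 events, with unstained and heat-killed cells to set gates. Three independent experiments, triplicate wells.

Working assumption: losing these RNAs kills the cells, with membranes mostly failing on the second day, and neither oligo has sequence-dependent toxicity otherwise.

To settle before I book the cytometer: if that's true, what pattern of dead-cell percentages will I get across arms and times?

Trypan blue and propidium iodide both enter cells once the plasma membrane fails. They therefore report the same late stage of death, and early apoptotic cells with intact membranes score as live. Pooling floating and attached cells keeps the detached dead cells in the count.

Could unequal delivery of the two oligos create the difference between arms? Lipofectamine packages oligos mainly through their charged backbone, and these have the same length, chemistry and concentration, going into cells from one suspension. Uptake should be similar. Also, with no other sequence-dependent toxicity, the targeting oligo would have to be delivered in far greater amounts to produce a large gap through backbone toxicity alone. Nothing here suggests that, so it does not change the prediction.

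If the assumption holds, I expect the following pattern, with percentages as rough guides only.

At 24 h, Lipofectamine alone should give low background death, around 5–10%. The control oligo should be similar or a few points higher. The targeting arm should be close to these or modestly above them, perhaps 10–20%, because most affected cells will still exclude dye.

At 48 h, both controls should remain low, around 5–15%, while the targeting arm rises clearly above them, plausibly to 40–70%. The actual height depends on the fraction transfected and the depth of knockdown.

The two methods should agree on the ranking and timing, although their absolute values may differ by several points. Counting error with 10,000 events is about half a percentage point at most, so variation between the three independent experiments will dominate, and a gap this large should be clear.

I'll book both sessions and expect 48 h to be the time point for measuring death. For the later mechanism work, I'll sample at around 24 h, when the events preceding membrane failure should be under way.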